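Read quickly, a shrinking free N–H infrared band in illuminated triarylamine amides means more hydrogen bonding. But light also creates a few radicals that deplete the band, probably by associating with many neutral molecules. Even subtracting the radical fraction leaves me with only an upper bound.

My cellulose reading has a similar catch. Precipitating cellulose after a grafting reaction traps loose crosslinked polymer particles, which survive washing and register in the infrared as attached polymer. In both cases, something else feeds the signal and outlasts the obvious correction.

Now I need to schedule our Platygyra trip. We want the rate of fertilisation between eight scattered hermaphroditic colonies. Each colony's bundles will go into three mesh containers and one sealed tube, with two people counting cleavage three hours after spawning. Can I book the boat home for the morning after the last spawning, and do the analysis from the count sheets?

That timetable assumes that everything left after subtraction has one origin. Whatever the control fails to reproduce would be added to my answer. My equivalent of the radicals or trapped particles is the parent's sperm, packed in with its eggs. I could report mating between colonies that never exchanged a gamete.

In this coral, selfing can account for all of a few percent fertilisation while sealed tubes read zero. It can also climb from almost nothing at three hours to over a tenth by six, probably as a barrier weakens, though the evidence is slim. I can't spin out selfed embryos as a chemist spins out particles. Only their genotypes will distinguish them.

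So I'll book two more days. We'll count at three and six hours, isolate embryos by the four-cell stage and rear them for about 36 hours. We'll sample every donor and nearby gravid colony, and leave time at home to type adults and larvae at several hundred SNPs, with mothers among the candidate fathers. The rate I report will be total fertilisation multiplied by the outcrossed fraction.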